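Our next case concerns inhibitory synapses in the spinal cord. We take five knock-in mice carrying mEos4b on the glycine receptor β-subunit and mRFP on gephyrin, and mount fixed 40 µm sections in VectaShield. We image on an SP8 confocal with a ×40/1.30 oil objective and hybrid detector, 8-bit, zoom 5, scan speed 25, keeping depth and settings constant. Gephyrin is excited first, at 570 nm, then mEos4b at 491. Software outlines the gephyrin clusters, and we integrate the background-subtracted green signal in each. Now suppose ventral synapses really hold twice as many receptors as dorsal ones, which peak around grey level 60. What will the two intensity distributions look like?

I'll follow the signal from the receptor. The knock-in ties tag number to receptor number. Some tags never mature, and others are dimmed by fixative or mountant, but both horns should lose the same fraction.

Next comes illumination, where I wonder whether green molecules disappear before being counted. The 570 nm pass is barely absorbed by green mEos4b, and conversion to red normally requires violet light, so imaging gephyrin first should leave the pool intact. The slow, zoomed 491 nm scan could bleach molecules or switch them dark. However, that probability depends on light dose per molecule, which is matched. Even a substantial loss would preserve the ratio.

The emitted photons then pass through equal depths of tissue to the detector, where clipping could discard signal. Dorsal peaks near 60 become at most about 120 if the extra receptors occupy the same area, and less if ventral synapses are larger. Reaching 255 takes more than twice that again, so only exceptional clusters should clip. The integrated sum has no 8-bit ceiling.

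Finally, the gephyrin masks leave some blurred light outside, proportionally more for small clusters. That could nudge the ratio upward, but the outlines come from a similarly blurred image, so I expect an effect well short of twofold.

I expect two broad, overlapping, probably right-skewed distributions, with the ventral one shifted to roughly twice the dorsal mean integrated intensity and no appreciable pile-up at the top.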